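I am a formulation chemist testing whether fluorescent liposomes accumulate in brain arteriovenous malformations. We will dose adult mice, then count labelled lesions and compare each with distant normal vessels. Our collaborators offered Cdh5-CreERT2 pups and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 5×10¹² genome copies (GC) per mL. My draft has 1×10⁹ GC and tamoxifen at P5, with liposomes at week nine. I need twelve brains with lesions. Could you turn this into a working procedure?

Run as drafted, the experiment could give you a misleading uptake ratio from a selected group of survivors. Although 1×10⁹ GC is little for gene delivery, it seeds almost 60 lesions per brain and reduces survival. Your supposedly normal vessels might sit beside another lesion. You need about thirty times less vector.

1. Choose the count first. Dose is roughly the desired mean multiplied by 1.6×10⁷ GC, so two lesions require about 3×10⁷ GC per pup. Mice with that burden can reach adulthood.

2. Pilot this lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. The evidence behind the conversion is limited, and facilities differ in their titres. Record counts, spacing and survival to week nine.

3. Prepare the vector in PBS with 0.001% Pluronic F-68. Dilute 1:100, then 1:5, then combine three volumes with seven of diluent to reach 3×10⁹ GC/mL. Adjust this if the pilot favours another dose.

4. At P5, anaesthetise the pups and inject 10 µL retro-orbitally. Give 100 µg tamoxifen in corn oil subcutaneously during the same session. Give Cre-positive controls empty vector and tamoxifen.

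5. Budget for empty brains and deaths. With about 85% bearing lesions and an assumed 80% surviving, 12/(0.85 × 0.80) means 18 Cre-positive pups. Substitute your pilot values and add a margin.

6. Find lesions independently of the liposome signal, or you will miss those that take up none. Examine the whole brain, as they may span only 300–500 µm. Verify feeding arteries and draining veins in a subset by latex infusion and clearing.

7. If you see dozens of lesions or deaths near weaning, lower the dose tenfold or more. Check the spinal cord and spleen for bleeding too.

Recalibrate if your collaborators change the injection age, capsid, promoter or mouse background. Remember also that lesions driven by viral KRAS overexpression may differ from those in patients.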